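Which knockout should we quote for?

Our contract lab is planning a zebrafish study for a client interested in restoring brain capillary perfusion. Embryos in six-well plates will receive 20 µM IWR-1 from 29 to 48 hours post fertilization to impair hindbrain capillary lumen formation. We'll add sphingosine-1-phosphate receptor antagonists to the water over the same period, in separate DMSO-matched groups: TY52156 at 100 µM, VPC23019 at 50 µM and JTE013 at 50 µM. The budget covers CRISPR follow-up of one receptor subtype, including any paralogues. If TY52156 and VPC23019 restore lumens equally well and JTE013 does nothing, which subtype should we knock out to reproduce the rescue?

Taken at their labels, the compounds give a simple intersection. TY52156 blocks S1PR3, VPC23019 blocks S1PR1 and S1PR3, and JTE013 blocks S1PR2, so the shared target appears to be S1PR3. That inference holds only if TY52156 remains selective at the exposure used.

Its affinity for mammalian S1PR3 is roughly 0.1 µM, which puts a 100 µM bath about a thousandfold higher, well beyond its dependable selectivity window. Limited uptake may reduce the tissue concentration, but neither that concentration nor selectivity at the zebrafish receptors is given. S1PR1 blockade therefore cannot be excluded. VPC23019, meanwhile, favors S1PR1 by tens of times or more, so any exposure sufficient to block S1PR3 should also block S1PR1. Equal rescue is compatible with either subtype.

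Biology must break the tie. S1pr1 is prominent in embryonic brain endothelium and regulates VE-cadherin junctions and vessel stabilization. IWR-1 suppresses Wnt signaling during the period when hindbrain capillaries must remodel those junctions to connect and open lumens. Premature S1pr1 activity would plausibly obstruct that process, and antagonism would relieve it. S1pr3 has a less direct connection to this phenotype.

Solvent effects are covered by the matched DMSO groups. The JTE013 result does not prove S1pr2 irrelevant, but gives no reason to pursue it. Unrelated off-target effects are less economical than a shared receptor, given equal rescue by two different chemical scaffolds. A remaining risk is that permanent receptor loss causes vascular defects that a 19-hour blockade would not.

Quote for knocking out s1pr1. It is the more likely mediator, with moderate confidence, because TY52156 at 100 µM cannot be trusted to act only on S1PR3. Include knockout embryos without IWR-1, so that any baseline vascular defect is not mistaken for failed rescue.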